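Can something arrive steadily and still be hard to find? A protein bearing an HA detection tag can carry RNA efficiently into peroxisomes, small compartments in plant cells. Yet purify those compartments and you barely see the protein. Possibly the tag hastens its destruction or export. The cargo is what reveals the delivery.

Now take yeast repairing broken DNA. Fresh packaging proteins, called histones, arrive with a chemical mark, but the mark fails to build up at the break. Enzymes probably erase it too quickly, since inhibiting them uncovers a brief rise. In both cases, what remains is a poor guide to what came in.

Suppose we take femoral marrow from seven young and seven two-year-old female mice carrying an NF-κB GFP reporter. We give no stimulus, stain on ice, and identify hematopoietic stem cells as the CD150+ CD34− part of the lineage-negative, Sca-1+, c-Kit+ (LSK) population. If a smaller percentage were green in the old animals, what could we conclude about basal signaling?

Notice that we count only cells that still qualify as stem cells. Whenever the event being measured speeds departure, a snapshot understates it. Our gate is the peroxisome, green cells are the marked histones, and differentiation may be the eraser. Weak chronic activity might also never register. We could announce that signaling declines while it actually climbs.

Indeed, the GFP+ percentage can fall with age while endogenous signaling rises, although the evidence is limited to one reporter line and neither explanation is proven. We have no simple inhibitor for this eraser, so we need independent witnesses. Measure phospho-p65 in fresh LSK cells, and Il6 mRNA, IL-6R and TLR4 in stem cells. Test reporter induction with eight hours of LPS plus Pam3CSK4. Replate colonies from sorted positive and negative stem cells, asking whether positives fall further behind with age. Conclude that signaling declines only if the endogenous readouts fall too.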